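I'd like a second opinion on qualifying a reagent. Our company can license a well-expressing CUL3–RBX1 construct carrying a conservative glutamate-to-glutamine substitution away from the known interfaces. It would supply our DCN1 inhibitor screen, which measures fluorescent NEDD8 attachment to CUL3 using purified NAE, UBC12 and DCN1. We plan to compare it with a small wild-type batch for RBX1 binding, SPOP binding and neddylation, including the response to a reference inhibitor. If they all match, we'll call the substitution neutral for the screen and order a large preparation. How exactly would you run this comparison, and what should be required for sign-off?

The first possibility is that the substitution changes folding or an unmapped contact despite its location. That would matter if you were claiming neutrality in cells, but your claim covers one purified reaction, and you are testing that very reaction against wild type. Effects on CAND1 exchange, deneddylation or substrate turnover cannot influence a screen that lacks those processes. RBX1 and SPOP binding add reasonable checks on both ends of the scaffold.

Could the proteins match for an uninformative reason? They could if the reaction ran to completion or proceeded mostly without DCN1. Strong DCN1 stimulation relies on N-terminally acetylated UBC12, which ordinary bacterial expression does not supply. Your reference inhibitor would expose that problem by failing to inhibit, so the design already covers it, provided you measure initial rates.

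I would match the two complexes by concentration of intact protein, compare RBX1 stoichiometry after size exclusion, and titrate SPOP binding. Then run neddylation time courses side by side, with and without DCN1, using the screen's own buffer, DMSO level and acetylated UBC12. Choose a subsaturating DCN1 concentration and a time within the linear phase, and run a ten-point reference inhibitor curve on each complex. Repeat on three separate days.

Set the margins beforehand. Reasonable ones are comparable RBX1 content, SPOP affinity within twofold, initial rates and fold stimulation by DCN1 within about 25 percent, and inhibitor IC50 within twofold. Full inhibition should approach the rate without DCN1 for both proteins, and the variant should give a Z prime of at least 0.5 against that baseline.

If those criteria are met, I would be confident in calling the substitution neutral for this screen. Sign off and order the large preparation.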